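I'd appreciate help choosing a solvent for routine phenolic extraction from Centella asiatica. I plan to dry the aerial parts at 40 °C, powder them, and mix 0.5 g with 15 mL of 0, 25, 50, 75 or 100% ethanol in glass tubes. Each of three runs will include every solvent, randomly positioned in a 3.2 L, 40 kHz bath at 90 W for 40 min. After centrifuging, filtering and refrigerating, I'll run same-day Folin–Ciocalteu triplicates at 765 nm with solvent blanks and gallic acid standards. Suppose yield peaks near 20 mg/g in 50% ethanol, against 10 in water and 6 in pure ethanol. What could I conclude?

A peak at intermediate ethanol makes chemical sense. Water swells the dried tissue and lets solvent into it, while ethanol dissolves Centella's flavonoids and caffeoylquinic acids better and loosens their association with proteins and cell walls. Pure ethanol penetrates dry powder poorly, and water alone leaves more of the less polar phenolics behind.

One thing to weigh is that the bath will warm during sonication. Ninety watts for 40 minutes is 216 kJ, enough to raise 3.2 L of water by roughly 16 °C if none escaped. From room temperature, you would finish at about 40 °C or below, which is no hotter than your drying step and far below ethanol's boiling point. Every solvent shares that warming within a run, and random positioning keeps the bath's strong and weak spots from systematically favouring one of them. It would not create a twofold or threefold difference.

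The gaps of 10 and 14 mg/g are also far larger than the usual scatter of this assay, and your blanks cover the solvents' background. Average the assay triplicates for each extract, treat the three runs as your independent replicates, and report the yield as gallic acid equivalents per gram of dry powder, the usual Folin–Ciocalteu measure of total phenolics. With steps of 25%, the exact maximum could lie somewhat to either side of 50%, but such peaks are generally broad, so finer tuning is unlikely to gain much for routine work.

If the runs agree, you can conclude that 50% ethanol is the best of the five solvents under these conditions, giving about twice the yield of water and a little over three times that of pure ethanol. Use 50% ethanol, at 15 mL per 0.5 g for 40 minutes, as your routine extraction.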